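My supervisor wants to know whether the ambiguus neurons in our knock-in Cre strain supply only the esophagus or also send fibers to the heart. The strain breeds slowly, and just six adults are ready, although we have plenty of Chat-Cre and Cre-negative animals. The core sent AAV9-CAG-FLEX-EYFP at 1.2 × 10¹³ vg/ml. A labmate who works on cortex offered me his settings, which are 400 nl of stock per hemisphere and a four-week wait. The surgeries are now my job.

Can I borrow cortical settings for this target? I don't think so. I'll be in the ventrolateral medulla, among circuits for breathing, swallowing and blood pressure, and mice given AAV there can reportedly sicken without warning two to three weeks on. I could lose all six before their axons have filled.

My first decision, then, is a one-in-ten dilution. Adding 2 µl of vector to 18 µl of ice-cold sterile PBS makes 1.2 × 10¹² vg/ml.

Next comes placement. Heart-projecting cells are strung out along the nucleus, so I'll target rostral, middle and caudal positions about 300 µm apart, with 50 nl apiece and five minutes of rest before each withdrawal. The right side will do for cardiac labeling.

Using vg = titer in vg/ml × nl × 10⁻⁶, I get 6 × 10⁷ per position and 1.8 × 10⁸ altogether. His settings would have put 4.8 × 10⁹ into each side.

The warning rests on practical experience without a dose-response curve, so I need to try this lot myself. A few Chat-Cre mice will run the complete four weeks before I touch the knock-ins. I'll write down humane stopping criteria first and keep a daily chart of weight, respiration and activity, watching hardest from the second week onward. Any delayed deterioration means diluting further.

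At four weeks I'll perfuse and take the brainstem, esophagus and heart. Organ sections get anti-GFP to detect EYFP, anti-PGP9.5 to outline ganglia, and 0.1% Sudan Black to darken the background. Should the signal be weak, I'll optimize antibodies and imaging ahead of any dose increase.

An animal counts only if its reporter sits in ChAT-positive ambiguus neurons and spares the dorsal motor nucleus of the vagus, a second source of cardiac fibers. Injected Cre-negative mice must show nothing. If the knock-in hearts lack axons, I'll trust that only if the identically dosed Chat-Cre hearts contain them.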